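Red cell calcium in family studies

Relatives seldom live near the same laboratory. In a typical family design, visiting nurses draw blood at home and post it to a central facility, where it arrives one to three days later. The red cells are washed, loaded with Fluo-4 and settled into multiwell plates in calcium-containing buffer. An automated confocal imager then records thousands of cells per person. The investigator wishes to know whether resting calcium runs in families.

Collect into full citrate-phosphate-dextrose-adenine (CPDA) tubes and ship at 4°C, without freezing. Ambient heparin preserves plasma calcium, but warm cells exhaust their fuel, become leaky to calcium and read too high. Warm EDTA fails likewise. Fuel and intact membranes appear to matter most, since chelation barely alters the fresh baseline. Either cold or CPDA holds that baseline for about three days, and combining them provides a margin. Evidence is limited and laboratories report mixed results, so first compare fresh and stored portions from the same donors on your imager.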